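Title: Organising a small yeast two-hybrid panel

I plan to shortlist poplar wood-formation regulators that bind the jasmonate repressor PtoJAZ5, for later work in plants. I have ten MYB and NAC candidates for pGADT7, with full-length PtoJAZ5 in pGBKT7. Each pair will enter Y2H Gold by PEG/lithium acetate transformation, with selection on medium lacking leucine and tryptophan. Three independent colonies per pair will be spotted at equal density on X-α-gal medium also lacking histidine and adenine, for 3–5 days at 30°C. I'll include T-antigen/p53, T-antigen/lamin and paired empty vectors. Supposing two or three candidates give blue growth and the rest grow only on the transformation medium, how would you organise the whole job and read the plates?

Let's start with what could turn a spot blue without binding. PtoJAZ5 might activate the reporters by itself once tethered to DNA. But the same bait is in all ten pairs, so activation strong enough to pass both histidine and adenine selection should give growth across the panel. Seven or eight negatives argue strongly against that. Bait with empty pGADT7 will confirm it directly.

We should also ask whether an individual prey works without the bait. MYBs and NACs bind DNA, so one could conceivably reach a reporter promoter. Switching on HIS3, ADE2 and MEL1 through their different promoters is unlikely, and pairing each prey with empty pGBKT7 checks it cheaply. Their own activation domains are no problem, because we're already fusing them to one.

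For the job itself, we first sequence the fusions. We then transform the ten test pairs, the ten preys with empty bait vector, bait with empty prey vector, both empty vectors, and the two T-antigen controls, making 24 combinations. After about three days without leucine and tryptophan, we pick three colonies each, match their densities, and spot them with a few tenfold dilutions onto both transformation and reporter media. We put controls on every reporter plate and photograph on days three and five.

When reading, we want everything growing on transformation medium, T-antigen/p53 growing blue on reporter medium, and lamin and the empty-vector combinations failing there. A hit is blue growth from all three colonies with its own empty-bait control negative. We don't count a faint tint in a nongrowing inoculum.

With that pattern, our two or three candidates interact with PtoJAZ5 in yeast and make a sound shortlist for split-luciferase or co-immunoprecipitation in plants. We record the others as having no interaction detected, since weak binding or poor expression can be missed under this stringent selection.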